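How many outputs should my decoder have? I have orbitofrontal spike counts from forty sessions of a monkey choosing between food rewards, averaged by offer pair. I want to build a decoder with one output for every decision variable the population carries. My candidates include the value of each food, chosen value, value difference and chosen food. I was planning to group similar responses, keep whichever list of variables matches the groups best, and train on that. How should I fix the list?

Fix its length first, using regression: keep adding variables while each explains at least another 5% of responses. Then, among lists of that length, choose the one whose nearest-variable labels have the highest adjusted mutual information with your clusters.

Taking the best match across all lengths tends to undercount, because correlated values and shifting preferences probably merge real clusters. Your decoder could lack about half its outputs. That figure rests on little evidence, so simulate known variables with your correlations, noise and session variability, and see how many you recover.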